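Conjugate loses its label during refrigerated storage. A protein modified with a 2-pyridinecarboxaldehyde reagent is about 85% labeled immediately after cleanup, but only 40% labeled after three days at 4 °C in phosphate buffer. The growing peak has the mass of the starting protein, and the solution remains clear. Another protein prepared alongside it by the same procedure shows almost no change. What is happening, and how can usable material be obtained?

The conjugation is almost certainly reversing. 2-PCA forms an imine with the N-terminal amine, which then cyclizes onto the neighboring backbone amide to give an imidazolidinone. Both steps are reversible, so removing excess reagent lets the original protein regenerate. The rate depends on both the protein and the particular 2-PCA, so one conjugate can fall apart within days at 4 °C while another holds up. Proteolysis would normally give a mass below that of the starting protein.

To rule out failed cyclization, check the actual N-terminal sequence, allowing for methionine removal. Proline in position two prevents cyclization, and a constrained terminus can hinder it, leaving labile imines that have the same mass as the cyclic product. To distinguish these, treat a fresh aliquot with about 10 mM hydroxylamine at neutral pH for 30 minutes and repeat the LC-MS, with your stable conjugate as a control. Rapid loss suggests uncyclized adducts, while survival points to slower ring opening.

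If you only need the material for a short experiment, relabel it, remove reagent with a spin desalting column, and use it immediately. Flash-freeze the rest in single-use aliquots at −80 °C, checking one after thawing. Your numbers imply a half-life of roughly three days in the fridge, and it will be shorter when warm, so measure retention under your assay conditions. Longer labeling may help incomplete cyclization, but it won't stabilize a ring that readily reopens.

A close analogue may last much longer, but which one is hard to predict. Screen several 2-PCAs on this protein, including an ether-linked one, following each by LC-MS under dialysis at storage and assay temperatures. Choose by the single label remaining when you'd use it. If double labeling persists, even a single label may be misplaced, so map it by digestion and tandem MS or change reagent.

For anything long or warm, I'd switch to a permanent linkage. The quickest is an NHS ester of your label, starting with two to three equivalents in phosphate at pH 6.5 overnight at 4 °C. This favors the N-terminus, although you should expect some lysine labeling and check activity. If you need a single defined site, use sortase ligation onto an N-terminal glycine, or an engineered cysteine with an iodoacetamide reagent. If you must keep this 2-PCA, try giving this protein the first few residues of your stable one.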